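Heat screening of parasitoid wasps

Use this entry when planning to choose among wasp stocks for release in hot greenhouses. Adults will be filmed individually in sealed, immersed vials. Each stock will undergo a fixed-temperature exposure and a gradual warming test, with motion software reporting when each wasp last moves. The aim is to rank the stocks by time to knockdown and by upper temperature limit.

1. Pool activity into 15-second bins, deduct the peak signal from motionless wasps, and zero any negatives. This suppresses noise but does not guarantee unbiased endpoints.
2. Above all, score some recordings manually for every stock in both tests. One test cannot stand in for the other: in male houseflies, software calls constant-heat knockdown early yet overstates the ramp limit at the same threshold. The pattern in wasps needs its own check.
3. Within each test, calculate software minus manual values and assess method and method-by-stock effects, because unequal errors can reorder stocks.
4. Plot movement against temperature for warming runs, and view endpoints lying well after activity fades. Each minute of delay adds one minute's warming to the limit.
5. In warming runs, also log the last midline crossing and the number never crossing. Modest evidence from flies suggests this can expose effects that last movement misses. Check it manually under one shared definition, since it too can be biased.
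6. Rank on software values where the methods agree. With a uniform offset, record it and rank within that test only. Otherwise, rank on manual scores.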